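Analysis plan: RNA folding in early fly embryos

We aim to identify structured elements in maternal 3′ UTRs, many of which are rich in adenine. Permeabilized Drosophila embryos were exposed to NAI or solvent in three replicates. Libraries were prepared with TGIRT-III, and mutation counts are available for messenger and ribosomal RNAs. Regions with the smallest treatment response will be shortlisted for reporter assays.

The pairing of NAI with TGIRT-III matters here, because it can leave adenine, usually a strong responder, with the smallest mutation increase. A simple ranking could therefore select adenine content instead of structure. Since this pattern is not established across protocols, we will test it in each replicate, dividing adenine's mean treated-minus-control rate by that of the other bases at exposed, unpaired rRNA positions. A ratio well below one will indicate assay bias. We will score 50-nucleotide windows with and without adenines and shortlist only those that remain unreactive both ways.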